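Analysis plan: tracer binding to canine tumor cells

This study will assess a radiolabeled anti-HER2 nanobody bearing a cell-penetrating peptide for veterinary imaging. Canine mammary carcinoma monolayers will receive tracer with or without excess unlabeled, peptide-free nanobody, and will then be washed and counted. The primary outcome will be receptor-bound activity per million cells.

We will run verified HER2-knockout cells in parallel, with and without blocker. Peptide-free nanobody partly blocks an anti-EGFR nanobody carrying L-penetratin even on nominally receptor-negative HEK293 cells, so blockable activity need not be receptor binding or its lower bound. Extension to our system is not established, and we will not presume exemption.

If knockout counts fall beyond replicate scatter, we will first try subtracting that fall from the parental fall. Because this unvalidated adjustment presumes equal displaceable background, we will tabulate it as an estimate beside the unadjusted outcome.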